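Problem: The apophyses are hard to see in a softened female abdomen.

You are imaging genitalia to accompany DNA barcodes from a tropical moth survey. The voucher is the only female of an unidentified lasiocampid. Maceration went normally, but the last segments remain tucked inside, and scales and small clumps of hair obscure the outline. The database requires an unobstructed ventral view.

The standard fix is to brush, flush and extend, but this can wash away evidence along with the dirt. In another family, Mimallonidae, apparent debris can be setae from a male, held in pouches flanking the papillae anales. Extension by itself can largely empty them. Support for this is limited, and your species may have nothing similar, so check before cleaning.

**Leave the tip tucked in for the first photographs.** Immerse it in a clean dish, lift off only the scales blocking your view, and capture dorsal and ventral focus stacks. Log the side and fullness of any pocket.

Now work the segments out slowly while watching through the microscope. Transfer escaping clumps to vials labeled by side, take matching photographs and look for what has gone missing.

Compare the hairs' dimensions and form with the female's own and, if a male becomes available, his loose genital setae, handled with different tools. Sockets in the pocket would suggest that the hairs grew there. Archive the vials with the voucher.

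If neither pockets nor lodged material appear, finish the usual cleaning and imaging.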